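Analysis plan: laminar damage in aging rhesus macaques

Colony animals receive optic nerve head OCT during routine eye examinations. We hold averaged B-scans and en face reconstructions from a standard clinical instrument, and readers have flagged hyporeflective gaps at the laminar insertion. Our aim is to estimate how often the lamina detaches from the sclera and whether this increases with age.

A direct tally could count intact insertions as detached. Birefringence in the sclera changes the returning light's polarization, and conventional OCT misses the component that no longer matches its reference. Neither averaging nor agreement between views excludes the resulting dark band.

Flagged eyes will therefore receive dense volumes with polarization-diversity detection and balanced reference powers. The two complex channels will yield a conventional-like image, |E1 + E2|², and a polarization-independent image, |E1|² + |E2|². Readers must recover the flagged gap in the former before opening the identical slice in the latter. Gaps that fill will be scored as artifacts. Unshadowed gaps that remain will enter the primary count, after confirmation on paired en face images.

Gaps in animals that cannot be rescanned will be listed, with the device name, as suspected defects for which birefringence artifact was not excluded. We will tabulate them apart from central holes and repeat the age analysis with some reclassified as intact. Human evidence is sparse and may not transfer to macaques, so we will estimate artifact frequency from our own paired images.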